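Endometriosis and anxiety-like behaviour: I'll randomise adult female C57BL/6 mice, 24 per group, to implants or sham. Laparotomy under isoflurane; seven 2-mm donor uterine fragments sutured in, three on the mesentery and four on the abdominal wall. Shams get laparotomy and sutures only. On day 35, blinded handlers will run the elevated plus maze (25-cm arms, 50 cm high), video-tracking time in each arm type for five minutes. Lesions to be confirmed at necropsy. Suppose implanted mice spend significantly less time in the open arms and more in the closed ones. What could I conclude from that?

The first alternative I'd consider is that the implants make mice less willing to move. Grafts on the abdominal wall could hurt during stretching, and mesenteric ones could tether the bowel, so a sore mouse might simply settle in a closed arm. But both groups have had five weeks to heal, the fragments are small, and walking a 25-cm arm asks very little. Moderate slowing would also mainly reduce entries into both arm types, without necessarily changing how time is divided. To produce your result by itself, the impairment would have to leave mice largely parked, which is unlikely in otherwise healthy animals at this stage. Your tracking will already give you distance and closed-arm entries to show this.

I also wondered whether something in the procedure acts only on the implanted group. Isoflurane, the incision and postoperative handling can all affect behaviour, but they are shared, and a few extra minutes of anaesthesia should not matter by day 35. Sutures persist and provoke inflammation and adhesions, but your shams carry those too. Donor tissue from the same inbred strain should not be rejected. What remains different is the graft and the response to it, which is your intended treatment. A suture-only sham doesn't establish that only uterine tissue could have this effect, but that limits the claim about mechanism without undermining the comparison.

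With lesions confirmed, you could conclude that surgically induced endometriosis increases anxiety-like behaviour on the elevated plus maze at day 35, relative to sham surgery. Report the reduced open-arm time and increased closed-arm time as one finding, since they are largely complementary, and give the activity measures alongside. The experiment leaves open whether the lesions act through persistent pain, inflammation or another route.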